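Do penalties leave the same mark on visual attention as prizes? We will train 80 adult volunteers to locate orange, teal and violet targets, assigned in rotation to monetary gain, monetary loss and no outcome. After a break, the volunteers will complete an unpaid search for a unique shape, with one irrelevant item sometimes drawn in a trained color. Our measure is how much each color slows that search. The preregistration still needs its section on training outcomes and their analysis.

Charge for correct responses to the loss color, and score all errors and timeouts as zero. Correct loss responses will yield −10¢ with probability 0.8 and +10¢ otherwise, with gain reversed and neutral unpaid. Fining misses more heavily would make finding the loss color profitable, confounding loss with relative reward. Volunteers generally keep answering without such fines. To offset their somewhat lower loss accuracy, we will always present the color with the fewest correct responses. To check for deliberate skipping, we will test whether loss capture is greater among volunteers who afterward attribute their earnings to color.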